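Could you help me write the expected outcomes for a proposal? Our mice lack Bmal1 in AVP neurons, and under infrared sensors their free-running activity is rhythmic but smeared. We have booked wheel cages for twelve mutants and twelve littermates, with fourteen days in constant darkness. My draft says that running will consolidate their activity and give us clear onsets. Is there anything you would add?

I would reverse that prediction and double the booking. Expect split, long-period running at first, followed by loss of the rhythm in most mutants somewhere around days 10–20. Only a small minority are likely to stay rhythmic, even though this genotype usually holds a weak rhythm under infrared. Stopping on day 14 could miss the change.

Book 28 days and compute chi-square periodograms for each mouse on days 1–7 and 22–28. Report the fraction rhythmic in each, since a pooled record can pass on its opening cycles alone. Use actograms to date any loss. Confirm that littermates pass in those same seven-day windows and that mutants are still running enough to score.

Leave the infrared sensors above the wheel cages, and add a concurrent group without wheels if you can. That helps separate a defect confined to running from an effect of wheel access or prolonged darkness. Compare genotypes only within the same assay and days.

The evidence is thin, other labs report mixed outcomes, and wheels have not been shown to cause the loss. Present this as a prediction your recordings will test.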